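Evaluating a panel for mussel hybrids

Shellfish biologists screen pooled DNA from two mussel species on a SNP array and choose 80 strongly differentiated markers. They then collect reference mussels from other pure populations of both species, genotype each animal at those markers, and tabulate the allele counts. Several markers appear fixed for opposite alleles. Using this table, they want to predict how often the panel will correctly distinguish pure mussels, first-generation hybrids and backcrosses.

A hasty analysis that discounted these frequencies because the project began with pools would understate the panel's power. Such a discount is appropriate when the frequencies entering the simulation come wholly or partly from pooled array signals. Noise and undetected rare alleles can then exaggerate Fst.

In this project, the pools only nominated markers. Every frequency in the table comes from mussels genotyped one at a time. Pool error may have led to some poor marker choices, but the new counts reveal those markers' actual performance. Because the references come from other populations, the optimism of marker selection is also addressed.

The ordinary simulation therefore applies. Calculate each frequency as the allele count divided by twice the number of animals scored. Generate pure mussels with two gametes from one species, first-generation hybrids with one from each, and backcrosses with one hybrid gamete and one parental gamete. Classify them at the intended threshold, and report accuracy for each class alongside the reference sample sizes.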